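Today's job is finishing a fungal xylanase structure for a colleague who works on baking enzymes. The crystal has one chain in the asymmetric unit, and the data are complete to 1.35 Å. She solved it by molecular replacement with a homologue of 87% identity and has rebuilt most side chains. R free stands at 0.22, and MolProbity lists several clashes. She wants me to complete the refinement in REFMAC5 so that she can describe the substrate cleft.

Is there any reason to change my normal settings? I would leave out riding hydrogens if the data were worse than 3 Å, where they tend to raise R free in REFMAC5 by around half a percentage point. That is also where I would use a run with homologue restraints followed by a run with jelly-body restraints, because the observations alone cannot hold the model in place.

Her data reach 1.35 Å, so that concern does not apply. The density defines individual side chains well, and riding hydrogens are standard here. They improve the treatment of close contacts and account for a little real scattering.

I will use MAKE HYDROGEN ALL with automatic weighting and ordinary geometric restraints, keeping her free reflections. The homologue has done its job as a search model. Between rounds of about ten cycles, I will fix the clashes, add waters and build alternative conformations where the maps support them. Then I will try anisotropic B factors, keep them if R free clearly falls, and validate the finished model.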